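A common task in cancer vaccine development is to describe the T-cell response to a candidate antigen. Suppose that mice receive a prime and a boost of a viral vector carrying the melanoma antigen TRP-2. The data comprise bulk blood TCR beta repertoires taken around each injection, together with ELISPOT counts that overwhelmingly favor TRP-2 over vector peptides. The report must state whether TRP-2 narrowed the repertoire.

Most analysts would test diversity against baseline and let ELISPOT identify the cause. However, ELISPOT detects one cytokine in response to selected stimuli, whereas diversity registers every expansion. A vector carrying no antigen can narrow the repertoire about equally.

Attribution therefore requires sequencing mice given identically prepared and administered empty vector. Equalize read depth, compute each animal's log fold change in exponential Shannon diversity, and credit TRP-2 only with the difference between groups. Matching declines do not imply vaccine failure, since V/J preferences and the summed frequency of clones exceeding 1% may still differ.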